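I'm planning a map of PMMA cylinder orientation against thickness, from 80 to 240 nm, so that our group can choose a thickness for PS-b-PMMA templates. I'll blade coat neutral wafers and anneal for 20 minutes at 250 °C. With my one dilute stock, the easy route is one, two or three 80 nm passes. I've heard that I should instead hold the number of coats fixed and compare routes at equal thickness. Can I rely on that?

Yes, fixing the count removes it as a variable, though the resulting map applies only to that coating route. Your easy series changes count and thickness together. At 160 nm you would see vertical cylinders and credit the thickness, yet a colleague casting 160 nm in one pass would get random ones after the same anneal.

Two 80 nm coats are a dependable route to vertical PMMA cylinders in your system. I wouldn't promise the same for three coats or other totals.

Concentrate portions of your stock and adjust blade speed to make a one-coat series and a two-coat series at matching measured thicknesses. Check that second passes leave the underlying film largely intact. Prepare a few films per point, anneal them together and compare cross-sections. If you want to use three passes, give them their own equal-thickness comparison.

Combine routes only where their structures agree. Plot the two series separately, and give your group a recommended thickness together with the number of coats that must be used to reach it.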